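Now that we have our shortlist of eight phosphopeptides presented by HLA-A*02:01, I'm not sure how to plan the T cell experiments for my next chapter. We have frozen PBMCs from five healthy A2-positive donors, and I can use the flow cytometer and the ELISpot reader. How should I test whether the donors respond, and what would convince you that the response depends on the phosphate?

I would expand the cells with each phosphopeptide, then compare phosphorylated and unphosphorylated versions by IFN-gamma ELISpot. Responses in healthy donors are often too rare to see directly after thawing.

Order both versions at over 95% purity. Rest the PBMCs overnight, then stimulate several wells of about two million cells with 5 to 10 µg/mL peptide, using two pools of four if cells are limited. Add IL-7 and IL-15, with 20 U/mL IL-2 from day three. Around day 12, rest them overnight without cytokines and test individual peptides in triplicate at 50,000 to 100,000 cells per well. Include solvent, irrelevant phosphopeptide and viral peptide controls. Define positivity beforehand, for example as twice background and at least ten extra spots.

This mainly detects memory responses. If it is negative, prime naive CD8 cells with peptide-pulsed autologous dendritic cells, using the Melan-A analogue as a control.

I would be convinced by a reproducible CD8 response to the phosphopeptide, with little or none to its unphosphorylated partner across a titration from 10 µM to 1 nM on T2 cells, and blocking by anti-HLA-A2. Check that both versions stabilise A2, since phosphate can improve binding itself. Two-colour staining with both tetramers would strengthen the case.

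Pulse targets in serum-free medium, because serum phosphatases can remove the phosphate.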